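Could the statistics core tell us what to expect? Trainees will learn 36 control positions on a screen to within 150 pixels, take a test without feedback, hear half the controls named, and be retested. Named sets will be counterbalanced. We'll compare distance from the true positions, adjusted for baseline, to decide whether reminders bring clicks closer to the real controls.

Some controls will be more memorable than others, but counterbalancing deals with that. The generous tolerance is more interesting, because learners can retain answers that are a little off, and distance from the truth misses much of any later sideways movement. Reminders probably preserve those personal answers. A study of memory stability could therefore overlook an effect unless it measured the distance between successive placements.

That problem arises when accuracy stands in for stability. Your decision concerns accuracy itself, and holding a click steady in the wrong place helps you only insofar as it ends up nearer the control. Your score measures exactly that.

Any advantage may be modest, since a name supplies no corrective information. Go ahead with the planned comparison, and report the baseline-adjusted difference in distance from the true positions, with its confidence interval.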